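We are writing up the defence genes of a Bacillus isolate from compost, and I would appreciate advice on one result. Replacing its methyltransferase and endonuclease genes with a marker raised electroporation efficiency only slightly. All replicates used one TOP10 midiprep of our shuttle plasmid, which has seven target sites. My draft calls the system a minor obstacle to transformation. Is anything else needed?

Comparing a complete knockout with its parent assumes that their other barriers match, but methyltransferase loss can unsilence a methylation-dependent nuclease. Your midiprep could be facing strong restriction in both strains.

Make a mutant that keeps methylation and lacks only endonuclease activity. Report its efficiency over the parent's, using unprotected plasmid. Next, transform the complete knockout with parent-grown and knockout-grown plasmid, with and without the methyltransferase restored. Poor entry of parent-grown DNA alone, relieved by restoration, indicates a substituted barrier. Until then, write that the system's contribution is undetermined.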